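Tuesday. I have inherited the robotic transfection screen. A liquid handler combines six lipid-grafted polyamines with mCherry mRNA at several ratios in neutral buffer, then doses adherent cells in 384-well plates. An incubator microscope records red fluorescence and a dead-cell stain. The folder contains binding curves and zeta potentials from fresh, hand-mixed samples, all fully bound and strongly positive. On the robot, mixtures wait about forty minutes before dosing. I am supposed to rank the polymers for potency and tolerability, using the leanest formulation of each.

What stands out is that nobody has sized the lean formulations after their wait on the deck. These amphiphilic carriers can capture nearly all the RNA, read above +40 mV and still have too little polymer to remain dispersed. I could end up ranking their tendency to aggregate.

The cells lie at the bottom of the well, so sinking matters. Settling velocity is v = Δρgd²/(18η), with Δρ the excess density over the medium, g gravitational acceleration, d diameter and η viscosity. At equal density, tripling the diameter gives nine times the speed. A lean mixture could thus produce more red signal and more dead cells than one much richer in polymer.

First I will read each polymer's binding plateau from its curve and program roughly two, four and eight times that ratio, holding RNA constant.

Next comes the essential measurement. I will take robot-made samples at forty minutes for light scattering, both in buffer and diluted into medium. Anything near a micron gets flagged, even with a respectable polydispersity index.

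Each flagged composition then gets a twin mixed at pH 5.4, where more amines are protonated. Buffer alone and polymer alone go on the same plate. If the twin is smaller and kills fewer cells at the same polymer dose, I have grounds to blame aggregation.

I will also dose labeled RNA and pull images at 4, 8 and 24 hours, looking for big spots and early uptake. That would support settling without proving it, just as the pH change might affect more than size.

Finally, I will rank only dispersed, tolerated formulations, and confirm the leaders with our functional cargo. I would sooner add polymer than switch permanently to acid, which may sacrifice activity.

The basis for all this is slim, so each polymer needs its own check. A harsh one may simply kill through free polymer.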